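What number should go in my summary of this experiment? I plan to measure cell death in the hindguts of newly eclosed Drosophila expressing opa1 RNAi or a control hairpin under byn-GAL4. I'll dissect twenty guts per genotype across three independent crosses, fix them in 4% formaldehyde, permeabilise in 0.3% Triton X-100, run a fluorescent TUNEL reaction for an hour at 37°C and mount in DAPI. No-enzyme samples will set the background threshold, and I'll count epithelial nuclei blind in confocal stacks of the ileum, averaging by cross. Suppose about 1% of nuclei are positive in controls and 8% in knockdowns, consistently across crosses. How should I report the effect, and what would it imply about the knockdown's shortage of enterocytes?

Your measurement is the fraction of remaining nuclei that label at one moment, so I would ask what else could differ between the genotypes. One possibility is staining. A poorly differentiated epithelium might admit the enzyme more readily, and mitochondrial stress might add DNA breaks in living cells. No-enzyme samples correct for neither. However, access alone would require you to miss roughly seven of every eight positive control nuclei, which is unlikely in a thin, detergent-treated tissue. Scoring against DAPI excludes most mitochondrial signal, and strong labelling of condensed nuclei would favour death over scattered damage.

The denominator also differs, because the knockdown has fewer enterocytes. The same number of positive nuclei would give a higher percentage, but explaining the whole effect would require an ileum with only an eighth as many nuclei. A halved population would still mean four times as many positives per ileum. Your stacks can settle this if they cover the whole region.

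The factor least likely to cancel exactly is how long a dying cell remains visible. Prevalence depends on both the death rate and the clearance time, and the neighbouring cells also carry the knockdown. Eightfold slower clearance is a less likely explanation than increased death in cells with damaged mitochondria, but smaller differences would prevent an exact conversion to a rate.

I would report that TUNEL-positive ileal nuclei rose from about 1% to 8% at eclosion, an increase of seven percentage points or roughly eightfold, with the three cross means and nuclear counts alongside. Lead with the percentages, since the ratio is sensitive to the small baseline. This supports increased cell death as a contributor to the enterocyte shortage. It does not tell you how much of the shortage death explains, because losses accumulate during development, and reduced proliferation or failed differentiation could also contribute.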